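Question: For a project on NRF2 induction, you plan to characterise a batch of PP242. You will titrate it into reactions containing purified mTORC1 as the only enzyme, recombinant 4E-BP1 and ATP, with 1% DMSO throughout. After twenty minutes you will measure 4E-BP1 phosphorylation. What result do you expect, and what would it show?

Model answer: Solvent inhibition cannot explain a trend, because DMSO is constant.

Assigning a single drug's effect to one target can mislead when another affected process feeds the measurement. Thus some calcium channel blockers also reshape a neuron's voltage spike, altering entry through other channels. In HEK293T cells, PP242 can similarly prevent induction of short-lived NRF2 when Torin1, rapamycin and starvation do not, probably through another target. That finding varies between labs and needs checking in any cellular experiment.

Such confusion needs a second process, and this tube contains just one enzyme. Phosphorylation should fall as PP242 rises, and the fall can be assigned to mTORC1 inhibition. Subtract the no-enzyme background, normalise to vehicle and fit the dose-response curve as usual. Report the batch's potency against mTORC1 at that ATP concentration.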